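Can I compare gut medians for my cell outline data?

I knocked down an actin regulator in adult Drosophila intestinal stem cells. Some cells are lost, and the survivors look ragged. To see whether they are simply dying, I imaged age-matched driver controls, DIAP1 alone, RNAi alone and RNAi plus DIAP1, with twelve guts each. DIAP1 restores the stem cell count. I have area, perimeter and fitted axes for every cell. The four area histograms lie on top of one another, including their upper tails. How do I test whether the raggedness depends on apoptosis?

Best answer: Yes, compare gut medians, using all your cells.

This experiment needs more care when the genotypes differ in cell size. DIAP1 can enlarge intestinal stem cells by itself, and bigger cells tend to have more convoluted outlines. A surplus of big cells can then pass for a lasting defect, and a shortage can pass for rescue. In that situation you would compare cells of similar area. Your area distributions agree, however, and that includes the DIAP1-only group and the largest cells. Size cannot explain a shape difference between your groups, and restricting the range would only discard data.

1. Report the restored stem cell count as evidence that DIAP1 is working, and show the area histograms.
2. Calculate each cell's form factor as 4π × area/perimeter². A circle scores 1, and ragged outlines score lower.
3. Calculate aspect ratio as major axis/minor axis. Stretching a smooth cell also lowers its form factor, so you need this to distinguish elongation from raggedness.
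4. Take the median of each measure within each gut. Cells from one fly are not independent, so you have twelve replicates per genotype.
5. Confirm the phenotype with a Mann–Whitney test of RNAi alone against the driver control.
6. Use the same test to compare RNAi plus DIAP1 with DIAP1 alone, which asks whether the defect persists, and with RNAi alone, which asks whether it is rescued.
7. Plot every gut median, and give cell counts and the differences with confidence intervals. A nonsignificant test alone does not show that two groups are alike.

If RNAi cells are about equally ragged with and without DIAP1, and more ragged than DIAP1-only cells, apoptosis is probably not the main cause, although other kinds of cell death remain possible. If their outlines return to the DIAP1-only level, you can read that as rescue.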